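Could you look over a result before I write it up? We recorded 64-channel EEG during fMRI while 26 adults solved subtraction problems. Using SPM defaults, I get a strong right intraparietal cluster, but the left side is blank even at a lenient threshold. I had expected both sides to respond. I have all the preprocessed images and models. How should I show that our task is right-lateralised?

First establish whether the left side was ever tested. EEG hardware, probably the cables, can dim nearby cortex. SPM retains only voxels above 80% of the global mean in every volume, and the group model requires them in everybody. One affected adult can therefore erase a region at any statistical threshold.

Display the group and individual masks over the anatomy, and calculate how much of each intraparietal region they contain. Look for dark patches in each mean functional image that match the gaps and cable route.

If excluded cortex still has signal, take each person's normalised, smoothed mean, M, and average these to get G. Multiply their smoothed volumes by G / M, guarding against near-zero M, then refit both levels and recheck coverage. Dimming common to everyone will persist and may require a lower intensity threshold with an explicit brain mask.

Evidence for rescaling is limited, so regress the estimates on regional 1 − M / G to look for lingering influence. Compare temporal signal-to-noise between sides, since rescaling cannot improve it. Only then test left against right with matched coverage.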